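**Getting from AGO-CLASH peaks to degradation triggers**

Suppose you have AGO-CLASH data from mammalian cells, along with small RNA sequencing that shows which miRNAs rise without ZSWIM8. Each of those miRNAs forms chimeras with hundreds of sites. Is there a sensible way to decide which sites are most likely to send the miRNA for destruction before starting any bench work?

**Best answer**

Sort by predicted binding energy between each site and only the miRNA's 3′ region, strongest first. Pairing there reshapes AGO for degradation, whereas chimera abundance predicts triggers poorly and simply documents binding.

Before sorting, drop sites with an imperfect seed match, more than seven consecutive mismatches after the seed, or no run of six pairs in the miRNA's final 13 nucleotides. Also demand positive vertebrate phyloP for both the seed match and the 3′-pairing segment. Labs report mixed success, so see whether established triggers surface in your own ranking.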